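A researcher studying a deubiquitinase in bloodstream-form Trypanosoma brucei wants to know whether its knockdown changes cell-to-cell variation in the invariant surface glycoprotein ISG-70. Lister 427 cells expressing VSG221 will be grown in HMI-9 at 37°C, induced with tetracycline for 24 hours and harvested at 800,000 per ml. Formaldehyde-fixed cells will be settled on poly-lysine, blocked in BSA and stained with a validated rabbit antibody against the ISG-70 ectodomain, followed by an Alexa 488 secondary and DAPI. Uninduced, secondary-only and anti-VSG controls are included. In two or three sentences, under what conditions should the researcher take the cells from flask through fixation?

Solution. The quantity being measured is the spread of ISG-70 signal between cells, so handling matters most where it could affect some cells more than others. Bloodstream forms recycle their surface through the flagellar pocket within minutes, and invariant surface glycoproteins move between the surface and endosomes. Since a deubiquitinase knockdown may alter that sorting, warm washes could let the two populations drift differently after harvest. Prompt chilling largely stops this traffic.

The next question is whether cold creates variation of its own. A temperature drop helps prime differentiation and changes surface protein expression, particularly in stumpy forms. However, Lister 427 is a long-passaged, monomorphic line, 800,000 per ml is still within its growth phase, and those responses take hours. A few minutes of cold should do little.

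HMI-9 also needs thought, because it contains serum proteins and amino acids that consume formaldehyde, which favours a wash before fixing. Yet it supplies the glucose on which these cells depend for ATP, and plain PBS would soon leave some rounded or damaged. One quick wash in a glucose-containing buffer meets both needs.

Finally, the VSG221 coat can hide invariant proteins from antibodies, so uneven coat loss could masquerade as uneven expression. Rapid shedding mainly follows lysis or osmotic stress, which gentle handling avoids. The antibody is validated, and the anti-VSG control should reveal damaged coats, so this calls for no extra work. I am fairly confident that the conventional cold preparation is right.

Take induced and uninduced cultures straight from 37°C onto ice, spin them in parallel at about 800 g for ten minutes at 4°C, and wash once gently in ice-cold Voorheis's PBS, which contains glucose and sucrose. Resuspend fully in that buffer and immediately add an equal volume of cold 6% formaldehyde in PBS, fixing in suspension for an identical ten to fifteen minutes on ice. Wash out the fixative before settling the cells on poly-lysine.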